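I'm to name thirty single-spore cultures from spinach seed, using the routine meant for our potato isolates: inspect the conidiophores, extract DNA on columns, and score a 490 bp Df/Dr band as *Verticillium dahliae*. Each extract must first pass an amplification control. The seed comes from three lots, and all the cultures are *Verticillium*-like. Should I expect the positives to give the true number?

Inhibitors would be the usual worry, but the amplification control takes care of those. What bothers me is carrying a one-marker definition into a new population. Whatever else shares the marker there will be silently added to my total. It reminds me of brown fat in chilled mice, where the macrophage marker F4/80 also labels dendritic cells, which probably supply most of the division credited to macrophages.

Here the band is my F4/80, and the seed's other fungi could be my dendritic cells. I should therefore suspect an overcount, which would make the lots look worse than they are. I can't say how large it would be on spinach, or be sure of one.

I do know that Df/Dr can give an identical band from the lookalike *Gibellulopsis nigrescens*, and from *V. isaacii* and some *V. longisporum*, though the cause is unknown. My positives will stay presumptive, however convincing they look. I'll sequence each with ITS1/ITS4 and build a tree with authenticated *Verticillium* and *G. nigrescens* references. I'll count only those that group with *V. dahliae* and test negative for *V. longisporum* with A1f/A1r, beside a working positive control.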